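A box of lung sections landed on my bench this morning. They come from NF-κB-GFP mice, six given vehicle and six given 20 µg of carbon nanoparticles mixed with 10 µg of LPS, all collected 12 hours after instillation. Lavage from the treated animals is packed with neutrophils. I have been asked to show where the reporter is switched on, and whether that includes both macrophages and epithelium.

The obvious move is to stain for GFP alongside cell markers. Is there any reason not to? That approach can fail after a mild sterile stimulus, such as clean carbon alone, when an inflamed lung may show no staining and responders have to be identified by qPCR of isolated cells. These animals, however, received 10 µg of LPS with their particles. That is a strong stimulus of the kind the reporter shows well, so staining suits the job.

I will pair anti-GFP with CD68 for macrophages, pro-surfactant protein C for type II cells and CC10 for club cells. Vehicle and treated slides will go through one staining run, with a no-primary control and an unstained section to judge background and macrophage autofluorescence.

Then I will code the slides, image systematically sampled fields at fixed settings, and count the GFP-positive share of each cell type, treating each mouse as one replicate. I will report the result as reporter activation by the combined exposure. The sections in this box are all I need.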